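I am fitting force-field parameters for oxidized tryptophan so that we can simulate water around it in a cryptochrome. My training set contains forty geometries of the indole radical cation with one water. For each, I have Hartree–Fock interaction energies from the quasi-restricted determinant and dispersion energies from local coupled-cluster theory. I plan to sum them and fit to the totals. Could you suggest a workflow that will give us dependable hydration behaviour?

Rebuild the Hartree–Fock column before fitting, because your parameters will inherit its errors. Your scheme, HFLD, needs quasi-restricted orbitals (QROs) only for dispersion. For this kind of complex, using their energy as the reference can add roughly half a kcal/mol of error or more compared with unrestricted Hartree–Fock (UHF).

1. Obtain UHF energies for every complex and both fragments, all in the full complex basis.
2. Form each target as E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp, keeping your QRO dispersion. Poor UHF performance in MP2 is no reason to avoid it here.
3. Inspect ⟨S²⟩ for the cation and each complex. If it exceeds 0.75 by more than about 0.2, also calculate QRO and restricted open-shell Hartree–Fock totals. That threshold is only a warning.
4. Compare a representative geometry with DLPNO-CCSD(T), especially where references disagree, and then fit.

Do not simply shift the old values by a constant, since no general direction of error is established. If the coupled-cluster energy decomposition shows large nondispersive correlation, use full DLPNO-CCSD(T) targets instead.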